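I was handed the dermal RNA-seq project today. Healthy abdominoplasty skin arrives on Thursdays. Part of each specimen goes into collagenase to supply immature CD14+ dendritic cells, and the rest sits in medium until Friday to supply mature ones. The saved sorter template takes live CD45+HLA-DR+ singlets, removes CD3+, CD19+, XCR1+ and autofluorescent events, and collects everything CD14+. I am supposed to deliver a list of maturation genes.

Would Thursday's and Friday's tubes hold the same cell type? I doubt it. The digest supplies both CD1c+ dendritic cells and CD1c− monocyte-derived macrophages, which get past the autofluorescence exclusion. Those macrophages have little CCR7 and remain in the dermis, leaving Friday's tube almost entirely dendritic. If they contribute half of Thursday's RNA, a constant dendritic-specific transcript will look doubled, and macrophage transcripts will look silenced.

So the essential edit is to collect CD14+CD1c+ cells on both days. I must not discard CD1c+ events as cDC2, since those are the CD14-negative ones. I need a fluorescence-minus-one control each day, and I will keep dim positives because culture lowers CD1c a little. Double positives will be scarce, so I will pilot the yield with a collagenase that spares my markers.

I will also save Thursday's CD1c− fraction. If my downregulated list resembles it, I should suspect contamination.

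The evidence for retention is thin and other labs report mixed results. I will digest Friday's leftover dermis to see whether the CD1c− cells really stayed.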